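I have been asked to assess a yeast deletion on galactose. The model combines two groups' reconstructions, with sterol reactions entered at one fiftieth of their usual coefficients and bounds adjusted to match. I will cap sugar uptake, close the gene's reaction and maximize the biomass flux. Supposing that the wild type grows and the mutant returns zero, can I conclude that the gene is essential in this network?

The mixed conventions make me pause, because notation can become a hidden weighting whenever an objective adds up separately scaled terms. Those sterol fluxes are numerically fifty times larger than usual. MOMA, which sums flux changes, would find them expensive to adjust, and could give a different verdict on lethality from a chemically identical model. That calculation would call for measuring changes in metabolite turnover, where the scale cancels.

But the distortion needs a sum over fluxes, and my objective contains only biomass. With the bounds converted, the rewritten reactions permit exactly the same flows of material, so the greatest attainable growth is unchanged.

Zero would therefore mean that this network cannot make biomass on this medium without the gene. I will run ordinary flux balance analysis on the model as written, and report a zero as predicted essentiality on galactose.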